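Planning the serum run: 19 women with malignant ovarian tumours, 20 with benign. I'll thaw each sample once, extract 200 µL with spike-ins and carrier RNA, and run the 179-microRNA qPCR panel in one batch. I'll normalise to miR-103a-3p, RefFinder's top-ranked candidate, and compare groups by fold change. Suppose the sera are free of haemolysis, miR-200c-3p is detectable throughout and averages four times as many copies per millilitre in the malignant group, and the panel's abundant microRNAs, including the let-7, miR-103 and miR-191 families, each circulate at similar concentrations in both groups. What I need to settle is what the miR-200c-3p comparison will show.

Relative qPCR measures the target against a reference in the same sample. Subtracting the miR-103a-3p Cq from the miR-200c-3p Cq cancels shared differences in extraction recovery and input. The resulting fold change between groups is therefore the true change in miR-200c-3p divided by any change in miR-103a-3p.

That makes it worth asking whether a single reference could create the difference, since a top RefFinder ranking does not by itself rule out a group effect. To manufacture a fourfold rise, miR-103a-3p would have to be four times lower in the malignant sera. Here the miR-103 family circulates at similar concentrations in both groups, as do the other abundant microRNAs, so the divisor is close to 1. Haemolysis, which could add red-cell miR-103a-3p, is absent, and all samples share one thaw, one input volume and one batch. The reference is sound for this comparison.

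Because miR-200c-3p is detectable throughout, all 39 women contribute. With amplification close to doubling each cycle, a fourfold difference corresponds to two cycles, although the exact estimate will depend on the spread among women and on measurement noise.

The comparison should show miR-200c-3p roughly fourfold higher in the malignant group, with a ΔΔCq near −2, reflecting a real difference in its serum concentration.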